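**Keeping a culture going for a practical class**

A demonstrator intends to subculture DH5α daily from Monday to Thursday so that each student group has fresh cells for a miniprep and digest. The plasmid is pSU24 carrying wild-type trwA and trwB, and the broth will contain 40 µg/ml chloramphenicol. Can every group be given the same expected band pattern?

1. Read the allele on the tube, because it determines the dose. The trwB mutants K136T and K275A, like paired-oriT constructs, can gain 1.3 kb of IS10 upstream of cat and need selection at 10 µg/ml. This plasmid is the wild type, which keeps its size at 40 µg/ml.
2. Start from a single colony, as usual, so that all groups receive the same clone.
3. Subculture at 40 µg/ml as planned, and give every group the band pattern predicted from the existing map.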